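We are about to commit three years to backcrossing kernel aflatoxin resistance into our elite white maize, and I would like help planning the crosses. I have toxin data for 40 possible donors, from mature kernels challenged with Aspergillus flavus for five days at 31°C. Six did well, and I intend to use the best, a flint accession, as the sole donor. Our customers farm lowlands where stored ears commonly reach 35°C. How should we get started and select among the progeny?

Settle the donor first, because every backcross depends on it. Resistance seen at 31°C can disappear at 35°C, where the fungus remains quite capable of contaminating grain. You could spend three years transferring a trait that fails in your customers' stores. Few genotypes have been examined for this, so only a direct test will tell you about your flint.

1. Retest all six candidates, the elite parent, and resistant and susceptible checks at 31°C and 35°C concurrently. This is the step that should decide your investment.
2. Use 10 g of intact, viable kernels per flask at 25% moisture, with gas-permeable stoppers, one lowland isolate and five days of incubation. Set up at least three replicates in each of two runs, and measure both aflatoxin and sporulation.
3. Add killed kernels at each temperature. A rise in toxin confined to living kernels points to weakened host resistance, whereas little toxin in killed kernels points to a suppressed fungus. Autoclaving can also harm wax and cuticle, so it cannot single out the embryo's role.
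4. Verify that the checks differ at 31°C. Keep the hot results even if the checks meet there.
5. Model log toxin with entry, temperature and their interaction, comparing entries within each temperature. Choose the donor whose higher mean is lowest, even if it was originally sixth. Should all six fail in the heat, find new donors before crossing.
6. Separately challenge kernels given a shallow cut over the embryo, to learn whether the protection survives damage.

Then begin backcrossing. When progeny families are too numerous to assay twice, thin them at 31°C and put every family you intend to keep through 35°C. Otherwise you could lose the heat-stable resistance along the way. Finish with lowland field trials before claiming any protection ahead of harvest.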